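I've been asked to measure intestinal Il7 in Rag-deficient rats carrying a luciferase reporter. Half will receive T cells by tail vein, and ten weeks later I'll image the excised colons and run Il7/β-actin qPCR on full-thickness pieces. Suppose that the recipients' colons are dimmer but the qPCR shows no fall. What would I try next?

One readout is a total, while the other is divided by something the treatment could shrink. A falling reference props up a ratio, which can exaggerate a gain or conceal a loss. Prolonged treatment with some AKT inhibitors lowers total AKT protein, for unknown reasons, so phosphorylation expressed against it looks too high.

My reference comes largely from epithelium, which also makes IL-7. Losing epithelium would dim the image and barely touch the ratio, and I might discard a sound reporter.

In lymphopenic mice, restoring T cells can reverse epithelial overgrowth and lower the light while raising Il7/β-actin. The rise is a separate finding: T cells consume IL-7, apparently easing its repression of its own gene. Labs' results are mixed, and in rats this is only my suspicion.

So I'll fix a piece of each colon and measure crypt height, epithelial cells per crypt and Ki67. Then I'll divide the fold change in light by that in producer number. If my suspicion holds, this per-cell estimate should move with the qPCR.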